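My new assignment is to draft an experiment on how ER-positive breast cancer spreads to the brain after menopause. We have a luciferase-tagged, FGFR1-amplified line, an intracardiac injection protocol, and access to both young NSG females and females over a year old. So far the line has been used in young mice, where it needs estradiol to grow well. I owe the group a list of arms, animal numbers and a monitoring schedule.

My biggest planning decision is to expect substantial disease throughout the body in the old mice. It is tempting to predict little growth without estradiol, but that requirement depends on the host. Aged animals can support brain and extracranial metastases unsupplemented, even after ovariectomy.

First, I need to separate age from hormone status. My four arms will be young ovariectomized mice with estradiol, young ovariectomized mice without it, aged intact mice and aged ovariectomized mice. Neither aged arm gets estradiol.

Second, I will measure head and body separately and write humane endpoints for systemic burden. Most or all aged mice may develop body metastases, which could end the experiment before the brain readout. I will reserve several months, since their brain disease advances more slowly than in young supplemented mice.

Third, I will calculate enrollment as N = k/(s × p), where k is the number of affected survivors wanted, s is survival, and p is incidence among survivors of matching age. Allowing for about a third to die of age-related causes, I will provisionally use s = 0.65 and p = 0.8. An expected ten survivors with brain disease then takes 20 mice per aged arm, or 25 for 90% assurance. These rough rates rest mainly on one line, and age will not make every line colonize the brain. I will refine them in a pilot that also checks tolerance of any drug.

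Fourth, I will test mechanisms in each host. An FGFR1 dependency can look confined to the brain in young supplemented mice yet extend to the body in old ones.

Finally, I will require signals to climb above tumor-free background over time, count parenchymal lesions blind in spaced brain sections, and identify involved organs ex vivo. I will not claim complete estrogen independence, because non-ovarian sources remain and the reason aging permits this growth is unresolved.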